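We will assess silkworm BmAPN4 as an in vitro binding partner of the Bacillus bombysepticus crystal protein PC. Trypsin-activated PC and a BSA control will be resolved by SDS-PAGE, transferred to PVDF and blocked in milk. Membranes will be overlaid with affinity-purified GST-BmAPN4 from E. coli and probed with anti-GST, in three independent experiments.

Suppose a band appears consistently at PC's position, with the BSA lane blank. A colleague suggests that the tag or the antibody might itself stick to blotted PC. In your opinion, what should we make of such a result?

I first ask what the blank BSA lane tells me. It shows that the probe and antibody do not coat the membrane or stick to just any protein. It cannot exclude something that sticks specifically to PC, and repeating the experiment would reproduce such an artefact faithfully. So the colleague's suggestion is logically fair.

How likely is it, though? To explain the result, GST or the antibody would have to supply essentially the whole band, holding on to PC through milk blocking and washing while ignoring BSA. Denatured crystal proteins can expose hydrophobic patches, so I could imagine faint background on a heavily loaded lane. But GST is a soluble, generally well-behaved tag, and I see no particular reason for it to bind PC or for PC to share an epitope with it. Aminopeptidases N, by contrast, are established binding partners of insecticidal crystal proteins. For a clear band at ordinary loadings, BmAPN4 is the likelier cause.

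I also wonder how far the binding would carry over to the insect. PC has been through SDS and may only partly refold, while BmAPN4 from E. coli lacks its insect glycans and membrane anchor. Those differences could hide a real interaction or expose a normally buried site. They limit claims about the gut, but matter much less for the modest in vitro claim being made here.

I would therefore read the band as evidence that recombinant BmAPN4 binds blotted, activated PC in vitro, without needing glycosylation. I would add one duplicate strip overlaid with equimolar GST alone and probed identically, since that tests both the tag and the antibody. I expect it to be blank or much fainter, and only a comparable band would overturn my reading. Calling BmAPN4 a functional receptor would still require native binding and cell-based evidence.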